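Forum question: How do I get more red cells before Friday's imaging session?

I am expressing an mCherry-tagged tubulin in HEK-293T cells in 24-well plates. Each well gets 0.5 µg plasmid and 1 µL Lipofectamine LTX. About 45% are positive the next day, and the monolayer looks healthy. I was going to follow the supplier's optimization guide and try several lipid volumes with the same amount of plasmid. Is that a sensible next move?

Best answer: Most people would start by trying several lipid volumes at the standard DNA dose, and that is right for your cells.

The advice would change for a line with strong innate DNA sensing, such as PC-3. Those cells take up plenty of plasmid and make interferon in response, which probably suppresses expression. Cutting DNA about tenfold, with lipid unchanged and no carrier, can then give more positive cells. You are using HEK-293T, however, which barely expresses cGAS, STING or IFI16. There is little DNA-triggered defense to relieve, so there is little reason to expect that gain.

Keep 0.5 µg plasmid per well and compare 1, 1.5, 2 and 2.5 µL lipid in triplicate, with an untransfected well for setting the gate. Use clean plasmid and evenly seeded, actively growing cells, and form the complexes in serum-free medium. Check the positive fraction and viability at 24 and 48 hours. Take the smallest lipid volume that gives plenty of healthy red cells with normal-looking microtubules.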